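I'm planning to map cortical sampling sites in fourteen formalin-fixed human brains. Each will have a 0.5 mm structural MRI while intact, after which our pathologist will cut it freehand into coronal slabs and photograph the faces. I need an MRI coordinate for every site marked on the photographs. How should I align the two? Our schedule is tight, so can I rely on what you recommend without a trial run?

A hand-cut face generally corresponds to a curved surface in the MRI. Affine fits and in-plane warps therefore leave some sites at the wrong depth.

Remove backgrounds, mask damage, and make grayscale copies at 0.5 mm. Match them using modality independent neighborhood descriptors (MIND), fitting rigid, 3D affine and then in-plane transformations. Most importantly, finish by optimizing in-plane and through-plane displacements together at about 32 evenly spread control points. Depth shifts sometimes reach 6.5 mm, so let your bounds go beyond that.

You can adopt this much without a trial. It visibly improves alignment in material like yours, although it guarantees no particular accuracy. Still overlay the gray-white boundary after each stage, examining both sides and the midline, and check the Jacobian for implausible stretching.

The fallback is less certain. Where local mismatches persist, fitting each hemisphere separately and blending smoothly may help, but that rests on very little visual evidence, so judge it on your own overlays.

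Start with one bilateral fit per slab, and keep it wherever the contours agree.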